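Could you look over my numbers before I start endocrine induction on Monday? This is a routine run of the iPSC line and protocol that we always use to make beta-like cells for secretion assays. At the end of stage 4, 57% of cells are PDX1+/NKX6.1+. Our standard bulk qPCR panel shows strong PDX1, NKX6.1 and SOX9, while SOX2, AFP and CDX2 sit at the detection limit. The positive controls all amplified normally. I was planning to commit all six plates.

A rushed review might reject your qPCR because it averages over the whole culture, and would hold up six plates for no reason.

Averaging matters when there is CDX2 to account for. Particularly in cultures grown without a BMP inhibitor, this intestinal marker can sit inside the PDX1+/NKX6.1+ population, where it warns of poor endocrine yield. It can also sit in NKX6.1-negative cells of a productive culture, and telling those cases apart takes a cell-by-cell measurement. Your working assay finds essentially no CDX2, however. Progenitors make up over half the sample, so widespread expression among them would have shown up.

My plan would be the one you already have.

1. Accept the batch on its double-positive count and your normal checks of culture health.
2. Move all six plates into your established induction on Monday.
3. Record C-peptide/NKX6.1 at harvest as usual.

Absent CDX2 would not be enough to approve a new protocol, but yours already has a record of producing the cells you need.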